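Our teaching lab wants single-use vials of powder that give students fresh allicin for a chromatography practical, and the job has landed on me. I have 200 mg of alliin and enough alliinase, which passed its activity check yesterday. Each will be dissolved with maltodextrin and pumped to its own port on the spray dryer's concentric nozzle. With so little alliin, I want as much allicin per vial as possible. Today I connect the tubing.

The alliin line goes to the inner port and the alliinase line to the outer. My instinct was to bury the protein for safety, but gentle drying in maltodextrin barely harms it. The larger danger is spending my alliin before the droplets dry. The center stays wet longest, so enzyme placed there probably keeps working on alliin that diffuses in, whereas enzyme at the surface is soon immobilized. That explanation is inferred, but the cost of burying the enzyme is upward of a fifth of the allicin my students would get.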